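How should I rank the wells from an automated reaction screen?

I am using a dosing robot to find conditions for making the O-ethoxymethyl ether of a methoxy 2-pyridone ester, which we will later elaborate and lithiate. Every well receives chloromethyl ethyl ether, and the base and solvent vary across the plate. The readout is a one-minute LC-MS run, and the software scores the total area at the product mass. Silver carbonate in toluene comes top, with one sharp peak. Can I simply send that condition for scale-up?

N- and O-alkylated pyridones have identical masses, so your score cannot tell you which one a well contains. With chloromethyl ethyl ether, the textbook silver preference can reverse, and your sharp peak is probably the N-isomer. Less polar solvents can favour nitrogen even without silver.

Run a silver-free vial with pyridone at 0.3 M in dry DMF, 2 equivalents of DIPEA and then 3 equivalents of the chloromethyl ether, containing it as a volatile carcinogen. After 3 hours at room temperature, add water and extract into ethyl acetate. Expect the O-ether to predominate by perhaps severalfold, although few substrates support this.

Take HSQC spectra of this crude and your top well. Both isomers can show a singlet around 5.7 ppm, but its carbon lies near 91 ppm for O and around 71–78 ppm for N. Use the assigned samples to establish an LC method that separates them, calibrate it against proton integrals, and rank by O-ether yield. If selectivity disappoints, vary solvent polarity first.

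Settle this now, because the N-isomer can give a coloured anion with LDA and still fail to add to a ketone.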